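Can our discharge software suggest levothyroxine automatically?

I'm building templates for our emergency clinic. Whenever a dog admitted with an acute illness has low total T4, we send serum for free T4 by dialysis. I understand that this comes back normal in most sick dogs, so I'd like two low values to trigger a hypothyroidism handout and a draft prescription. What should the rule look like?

Best answer: Make it trigger a retest after recovery, two to four weeks after discharge. Illness alone can lower both values.

"Most sick dogs" includes those with normal total T4, which flatters the test. Among euthyroid patients with low total T4, anywhere from roughly 40% to almost all have normal free T4, so your rule could mislabel over half. Findings conflict for unexplained reasons, and measurement conditions can matter greatly. Check your laboratory's figure for that particular subgroup before writing the handout.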